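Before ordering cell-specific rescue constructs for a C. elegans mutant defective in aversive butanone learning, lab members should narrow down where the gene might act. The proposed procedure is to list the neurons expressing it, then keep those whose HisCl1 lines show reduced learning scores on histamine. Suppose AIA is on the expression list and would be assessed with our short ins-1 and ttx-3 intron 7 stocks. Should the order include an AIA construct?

Both AIA stocks use restricted drivers, and both leave this learning intact under histamine. Their agreement looks convincing but could cost you the right rescue site.

1. Assess AIA with gcy-28d::HisCl1, because this wider line gives a nearly complete learning defect to work from. Inject at 5 ng/µL, integrate, and map expression.
2. Make a derivative carrying equal concentrations of long ins-1 sense and antisense HisCl1 plasmids. The parent silences several cell types, so only removing the channel from AIA ties its defect to AIA.
3. Direct the same kind of knockdown against coexpressed GFP, since double-stranded RNA may move between cells. Weakly labeled ASI is hard to judge.
4. Starve parent and derivative for 90 minutes with 1 mM butanone and 10 mM histamine, then wash and assay drug-free. Omit odor, histamine or both in controls to establish normal baseline attraction and learning.
5. Compare learning on histamine. Recovery in the derivative implicates AIA, making it a sensible place to test your gene. On seeing that recovery, order the AIA construct.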